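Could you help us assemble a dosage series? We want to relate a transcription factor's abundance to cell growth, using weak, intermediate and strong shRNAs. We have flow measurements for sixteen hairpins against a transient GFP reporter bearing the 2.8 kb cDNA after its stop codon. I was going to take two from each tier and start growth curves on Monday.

Long inserts can make knockdown look smaller than it is, especially at sites remote from GFP. Your intermediate hairpins could therefore be strong ones, which would collapse the series.

Postpone assigning tiers. First distribute the cDNA among separate reporters, each carrying around 400–650 bp immediately following GFP's stop codon. Remeasure all sixteen, each on the construct holding its site and against that construct's empty-vector baseline. Draw your tiers from those values. Short reporters remain a proxy with limited validation, so measure native transcript levels for your six choices before interpreting growth.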